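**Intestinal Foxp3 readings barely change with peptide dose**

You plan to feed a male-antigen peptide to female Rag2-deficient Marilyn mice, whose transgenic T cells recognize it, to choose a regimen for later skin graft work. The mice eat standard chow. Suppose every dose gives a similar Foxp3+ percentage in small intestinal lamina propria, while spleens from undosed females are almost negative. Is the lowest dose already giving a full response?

**Possible cause.** Some of those regulatory cells may predate dosing. Rag2-deficient DO11.10 mice on chow can have gut Foxp3+ percentages above wild-type values without receiving their antigen, even though the thymus has no Tregs and the spleen very few. Whether other receptors behave this way is not established, and results are mixed across labs, so test your own animals.

**Check.** Take small intestinal lamina propria and spleen from undosed females on your regular chow. In each, determine the percentage of live, transgenic-receptor-positive CD4+ cells that express Foxp3. If the intestine is clearly higher, the spleen was understating your baseline. Do not substitute mesenteric nodes, which represent the gut poorly.

**Fix.** Run the dose series with a vehicle group on the same base diet, and harvest the same intestinal tissue from every group. Subtract the vehicle mean from each dose's mean. A flat series level with vehicle gives no evidence of induction, whereas a flat series well above it supports a plateau. Advance a dose as Treg-inducing only when it beats the vehicle group's intestine.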